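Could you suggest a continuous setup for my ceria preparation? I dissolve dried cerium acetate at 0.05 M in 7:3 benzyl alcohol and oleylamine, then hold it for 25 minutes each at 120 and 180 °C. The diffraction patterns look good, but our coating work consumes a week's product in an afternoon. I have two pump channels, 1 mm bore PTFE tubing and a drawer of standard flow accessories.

This mixture blocks heated tubing on its own, but keeps flowing when accompanied by boiling water, probably because steam propels the droplets. So leave any back-pressure regulator in the drawer. Use your second channel to tee in water at 1.5 mL/min against 2 mL/min of precursor, before any heating. Run through three 3 m coils, one at each of your temperatures and one for cooling, into a secured, vented flask behind a hood shield. Output should rise around twentyfold over a small batch. Your particles should remain uniform single crystals of familiar shape, though bigger.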